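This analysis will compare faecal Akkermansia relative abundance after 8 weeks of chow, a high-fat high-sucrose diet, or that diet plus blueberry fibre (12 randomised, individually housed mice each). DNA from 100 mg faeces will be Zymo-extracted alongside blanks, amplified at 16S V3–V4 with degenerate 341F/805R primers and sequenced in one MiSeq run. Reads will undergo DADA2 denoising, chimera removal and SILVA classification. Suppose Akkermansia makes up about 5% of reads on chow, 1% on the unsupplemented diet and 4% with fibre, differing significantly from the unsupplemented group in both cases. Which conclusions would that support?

I start with what the number responds to, which is the share of amplified 16S copies assigned to Akkermansia. Lysis, primer matching, gene copy number and read filtering all affect that share, so I wonder whether they could manufacture a diet effect. Akkermansia is Gram-negative and readily lysed, these primers amplify it, and its sequence is distinctive enough for confident genus assignment. Any remaining efficiency bias should act similarly across samples processed together. It could make a true 3% read as 5%, and community changes could alter the ratios somewhat, but creating four- to fivefold differences would take a large diet-specific bias. Polyphenols carried over from blueberry might inhibit PCR, but they would mainly lower overall yield.

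If Akkermansia's share were really unchanged, I would expect similar percentages in all three groups, even if all were a little wrong. Reagent contamination is an implausible source of several percent of reads in material as rich in bacteria as faeces, and the blanks check for that.

I also consider the denominator. Akkermansia could hold steady while other bacteria change. To explain the rise from 1% to 4% entirely, the rest would have to fall about fourfold with fibre. That seems unlikely, although smaller changes in total load are plausible, so it limits claims about cell numbers without affecting the stated comparison.

I would conclude that the high-fat high-sucrose diet lowers faecal Akkermansia relative abundance about fivefold compared with chow, and that adding blueberry fibre raises it about fourfold, to near the chow value. Randomisation and individual housing support attributing both differences to the diets. The result would not establish equivalence to chow, an effect unique to blueberry fibre, or a metabolic benefit mediated by Akkermansia. A claim about absolute abundance would need qPCR per gram of faeces.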